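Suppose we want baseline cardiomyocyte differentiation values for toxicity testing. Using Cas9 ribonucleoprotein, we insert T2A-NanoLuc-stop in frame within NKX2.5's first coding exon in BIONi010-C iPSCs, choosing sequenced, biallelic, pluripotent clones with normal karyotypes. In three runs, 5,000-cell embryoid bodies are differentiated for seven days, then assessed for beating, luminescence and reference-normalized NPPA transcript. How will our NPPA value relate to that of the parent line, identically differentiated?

The comparison depends on what your edited locus still makes. Translation will begin at the NKX2.5 start codon, produce a short N-terminal fragment, skip at T2A, make NanoLuc and stop. The homeodomain is encoded in the second exon, downstream of that stop. With both alleles edited, you should therefore have a functional NKX2.5 knockout that reports activity of the NKX2.5 promoter.

That matters because NPPA is a direct target of NKX2.5, which activates it together with GATA4 and TBX5. Those partners can sustain some transcription, but they would have to compensate almost completely for your value to match the parent's. That is unlikely for a gene so sensitive to NKX2.5 loss. Reference normalization corrects for RNA input and will leave this deficit intact.

Your other checks could easily miss the problem. Pluripotency and karyotype do not depend on NKX2.5, and human cells lacking it can still become beating cardiomyocytes, although their maturation and electrical behaviour are altered. Upstream cardiac factors will still switch on the locus, so the embryoid bodies may beat and glow convincingly. Day seven is early, and low NPPA in the parent could narrow the gap, but that would not make the lines equivalent.

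I expect your normalized NPPA to be lower than the parent's, probably substantially, though the fold difference needs measuring. It would be a baseline for NKX2.5-deficient cells, whose responses to toxicants may also differ. For a representative baseline, put T2A-NanoLuc at the end of the coding sequence, replacing the native stop codon, then confirm NKX2.5 protein and compare NPPA and TNNT2 with the parent side by side. A heterozygous clone with an intact second allele is a fallback, but it needs the same comparison because NKX2.5 is dosage sensitive.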